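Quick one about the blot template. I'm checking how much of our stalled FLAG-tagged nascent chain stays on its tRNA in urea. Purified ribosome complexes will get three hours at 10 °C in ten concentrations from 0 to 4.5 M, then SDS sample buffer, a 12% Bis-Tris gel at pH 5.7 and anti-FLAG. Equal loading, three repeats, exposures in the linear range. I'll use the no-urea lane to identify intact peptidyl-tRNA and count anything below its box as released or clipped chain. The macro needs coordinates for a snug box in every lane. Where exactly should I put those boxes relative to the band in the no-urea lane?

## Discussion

The position depends on whether intact peptidyl-tRNA runs at the same height in every lane. Chemical loss of the linkage worries me little, since the incubation is cold and the acidic gel protects the ester. Carbamylation should be slight over three hours at 10 °C, and your loading and exposure choices take care of the signal itself.

Mobility is less secure. This band is partly RNA, and SDS unfolds protein without reliably removing RNA structure. Urea does weaken that structure, and it also loosens the ribosome around the chain. Your samples will therefore enter the gel with different urea contents and possibly different tRNA conformations. The tRNA may refold as it leaves the uncharged urea behind, but I wouldn't rely on that being complete, and unequal sample composition can itself distort bands. An intact conjugate could shift or broaden as the concentration rises.

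With a snug box copied across, a downward shift would be scored as release or clipping, while an upward one would drop out of the intact count. Either could produce a convincing urea dependence in all three repeats, and the no-urea lane could not expose the error. I regard this as a real possibility, though I can't predict its direction or size.

So I wouldn't give the macro a fixed offset. Use the no-urea band as a starting guide, then centre an equally sized box on the conjugate in each lane, tall enough for the broadest band, and measure free chain separately at its own position. Bring all samples to the same final urea concentration when adding sample buffer. On the first blot, also run the 0 and 4.5 M samples with and without RNase A. That identifies the RNA-linked bands and marks approximately where free chain runs, so you can set the coordinates from that blot without treating a small displacement as loss.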